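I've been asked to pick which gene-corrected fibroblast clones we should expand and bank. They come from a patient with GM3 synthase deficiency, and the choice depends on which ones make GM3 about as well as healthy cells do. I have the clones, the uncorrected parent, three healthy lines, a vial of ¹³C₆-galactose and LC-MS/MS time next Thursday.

My instinct is to drop the glucose so the tracer isn't swamped. But reduced-glucose and glucose-free media reportedly label much worse, and faint signals could make me discard a good clone. I'll keep 25 mM glucose DMEM and add 2.5 mM tracer. That advice has slim support, though spare wells at 0, 5 and 25 mM for 24 hours would test it.

I also need M+12, since epimerization puts label into GM3's glucose too. It should hold upwards of two thirds of the labeled signal, so I'll score clones on M+6 and M+12 combined.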